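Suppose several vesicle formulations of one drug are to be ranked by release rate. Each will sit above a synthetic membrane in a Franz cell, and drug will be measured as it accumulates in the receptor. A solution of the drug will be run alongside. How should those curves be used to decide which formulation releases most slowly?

Start with the route to the receptor. Entrapped drug must leave its vesicle and then cross the membrane. As rough bookkeeping, write:

Formulation transit time = release time + crossing time with that formulation present.

The control has no release step, so:

Solution transit time = crossing time from solution.

Subtracting gives:

Observed gap = release time + the difference between the two crossing times.

The gap measures release alone only if the membrane behaves identically with formulation and solution. The control cannot test that assumption, because it contains no vesicles.

For ethanolic quercetin vesicles, the gap does depend on the membrane. Solution crosses nylon and PTFE at nearly equal rates, whereas a lipid-rich formulation is about threefold slower through nylon, ranking last instead of first. Drug binding may matter most where free drug is scarcest, though that explanation remains untested.

It follows that exposing the membrane's contribution requires holding each formulation fixed while changing the material.

1. Take two fully wetted materials of the same pore size.
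2. Run the solution and every real formulation on both in replicate, above all the most lipid-rich. Crossing can vary with composition, so no formulation can vouch for another.
3. Compare rates and lags, using the linear slopes and time intercepts of the cumulative curves.
4. Measure drug that entered the membrane and stayed. Chop each used disc, sonicate for 15 minutes in 1 mL of ethanol and assay without nylon filtration.
5. Where differences exceed scatter, select the material with low retention and shorter lags, provided the receptor stays free of lipid. Where results agree and retention is low, keep the usual one. Where neither qualifies, bring in another.

For ethanolic quercetin vesicles over 50% ethanol, lower retention and shorter lags already settle the choice. Use hydrophobic 0.2 µm PTFE after a one-hour soak in ethanol and water mixed 50:50 by volume.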